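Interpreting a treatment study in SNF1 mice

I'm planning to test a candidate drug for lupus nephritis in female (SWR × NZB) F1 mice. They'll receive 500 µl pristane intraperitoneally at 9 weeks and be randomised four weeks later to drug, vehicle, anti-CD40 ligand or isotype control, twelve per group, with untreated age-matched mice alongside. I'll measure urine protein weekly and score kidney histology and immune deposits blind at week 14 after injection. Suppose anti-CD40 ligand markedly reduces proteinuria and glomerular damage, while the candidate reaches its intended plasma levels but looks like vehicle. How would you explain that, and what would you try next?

My first thought is that pristane might drive disease too hard for any treatment to work. But anti-CD40 ligand, started at the same time, markedly protects these kidneys. The disease is therefore treatable on this schedule, and the readouts can detect benefit. Twelve mice per group could miss a modest effect, but probably not a comparable one.

Could pristane bypass the candidate's particular pathway? It emphasises TLR7 and type I interferon signalling, so that is possible, but I would need a mechanistic reason before favouring it. A more immediate gap is that plasma levels don't prove target inhibition in kidney or lymphoid tissue, particularly for a highly protein-bound drug.

I would read this as a real negative: the candidate gives no substantial benefit at this dose and timing in a model that responds to blocking T-cell help. Either it doesn't engage its target sufficiently, or that target isn't limiting the disease. Next I would measure free trough levels and a direct marker of target engagement in spleen and kidney. If engagement is poor, I would adjust the dosing and repeat. If it is good, I would deprioritise the candidate, trying earlier treatment or spontaneous disease only if its mechanism specifically argues for that.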